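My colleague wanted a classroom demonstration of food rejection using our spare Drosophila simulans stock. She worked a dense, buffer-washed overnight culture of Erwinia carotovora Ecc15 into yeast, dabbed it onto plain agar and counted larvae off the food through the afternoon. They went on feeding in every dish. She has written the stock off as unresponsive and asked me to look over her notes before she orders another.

Her verdict is premature, because even D. melanogaster stays on this mixture over plain agar. Rapid departure depends on nutrients beneath the food, apparently because stationary-phase Ecc15 must restart its metabolism and yeast paste is not enough. She should split one batch between LB agar and plain agar, let the patches sit for 30 minutes, then add larvae and follow them for at least 2.5 hours. D. simulans may really differ, so she should run D. melanogaster alongside as a positive control, with clean yeast on LB for both species.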